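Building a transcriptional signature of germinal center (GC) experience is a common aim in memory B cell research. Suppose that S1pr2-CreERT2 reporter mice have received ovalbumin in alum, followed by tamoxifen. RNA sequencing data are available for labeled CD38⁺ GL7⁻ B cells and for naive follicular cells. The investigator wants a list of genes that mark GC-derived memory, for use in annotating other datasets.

These libraries probably mix two transcriptionally distinct populations. Even with late tamoxifen, the driver marks activated cells that become memory outside GCs, and these may supply half the sample. Sort again from mice also carrying doxycycline-repressible H2B-mCherry, which division dilutes. Give doxycycline on days 6–12 and tamoxifen on day 9, then sequence ZsGreen-labeled, mCherry-low memory cells on days 12–19. Isotype gating sacrifices genuine GC progeny, while antigen bait can enrich contaminants. Findings vary between laboratories, so confirm that your low cells carry more somatic mutations than your high cells.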